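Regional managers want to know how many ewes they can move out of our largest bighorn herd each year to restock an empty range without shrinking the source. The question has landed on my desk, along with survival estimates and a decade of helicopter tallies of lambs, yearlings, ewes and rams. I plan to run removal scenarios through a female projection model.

Most people would start by multiplying adults by lambs per ewe. But crews call a shifting, unknown share of both yearling sexes ewes, even while tallying others separately. That can hide a few points of growth, perhaps the whole removable surplus.

Before testing removals, I will set R = lambs / (ewes + all yearlings) and generate daughters as 0.5 × R × (adult females + 2 × yearling females), all at one census. Doubling these nonbreeders restores the males included in R, provided flights encounter both yearling sexes equally.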